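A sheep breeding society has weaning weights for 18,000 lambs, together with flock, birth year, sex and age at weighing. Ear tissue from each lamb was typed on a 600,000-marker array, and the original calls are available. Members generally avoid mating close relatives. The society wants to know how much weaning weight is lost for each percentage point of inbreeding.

**1. Which predictor should be used, and how?**

Use F_ROH, the summed length of long runs of homozygosity divided by the sheep autosomal length. These runs mark shared descent, which exposes rare recessives that the array misses. Call them from unpruned, unimputed genotypes, starting with a 1.5 Mb minimum. That threshold comes from human work and needs revalidating in sheep. Regress weight on F_ROH, the recorded covariates and ten principal components, allowing for family structure, and multiply the slope by 0.01.

**2. Why might the simpler frequency-based F_UNI understate the loss?**

It also counts common alleles that match by luck, which is noise if the damaging alleles are rare. Its slope is about var(F_ROH)/var(F_UNI) times the F_ROH slope. If its variance were 1.5 times as large, a third of the effect would vanish, however many lambs were weighed.

**3. How can the society tell whether this applies?**

Evidence is mixed even in humans, so it should fit both predictors together. Rare causes should leave most of the effect with F_ROH, whereas common ones may favour F_UNI.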